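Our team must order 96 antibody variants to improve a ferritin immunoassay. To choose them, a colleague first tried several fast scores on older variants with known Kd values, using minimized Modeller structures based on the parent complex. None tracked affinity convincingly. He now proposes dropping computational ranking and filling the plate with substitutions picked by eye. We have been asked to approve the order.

The order should wait for one more calculation. His test cannot distinguish poor scores from structures that suit them poorly, because Modeller supplied all the coordinates. A builder can cost a score about half its correlation despite an excellent template. Extra minimization, side-chain repair or averaging cannot be relied on to recover it.

He should reserve some older variants, then generate about twenty models per variant and parent with each of Rosetta and Modeller, holding the template and minimization fixed. Each score should get its usual preparation, and its per-variant means should be correlated with RT ln Kd. Bootstrapping over variants will show whether any builder and score combination stands out, and the reserved variants will show whether it holds up.

If one does, he should build and rank the new candidates with exactly that combination. The 96 wells should still cover many positions and substitution types, since individual predictions often fail. Large gains from rebuilding are not established across antibodies, so if nothing validates, picking by eye remains reasonable.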